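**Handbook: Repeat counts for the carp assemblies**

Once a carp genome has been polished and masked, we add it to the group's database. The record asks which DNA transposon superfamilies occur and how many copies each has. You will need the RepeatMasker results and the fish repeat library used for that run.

People usually merge fragments and sum by superfamily name, but a mislabelled consensus then miscounts every copy. Fish Mutator labels are especially suspect.

1. Translate each family's consensus in six frames, since membership rests on its transposase.
2. Align it to independently verified DDE domains of that superfamily. Require matching catalytic residues and surrounding motifs, because names alone prove nothing.
3. Count passing families, plus relatives sharing their termini and target site duplications. If nothing qualifies, record "none confirmed" with the raw count footnoted, since degraded elements may escape recognition.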